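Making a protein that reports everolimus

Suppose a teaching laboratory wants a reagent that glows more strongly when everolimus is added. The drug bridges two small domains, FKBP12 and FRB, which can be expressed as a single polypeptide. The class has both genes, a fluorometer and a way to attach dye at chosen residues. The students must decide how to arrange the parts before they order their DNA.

Arrange them as dye, short spacer, FRB, flexible linker, FKBP12. Tryptophan dims a dye by touching it, and binding relieves part of that dimming, so the domain with more tryptophans, here FRB, goes nearest the label.

Use one label only. Borrowing a second, mid-linker dye from antibody sensors can reduce the brightening, probably because the two dyes dim each other in both states. Darkness that persists after binding contributes nothing. Few layouts have been examined, so check any alternative by comparing its fold brightening at saturating drug.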